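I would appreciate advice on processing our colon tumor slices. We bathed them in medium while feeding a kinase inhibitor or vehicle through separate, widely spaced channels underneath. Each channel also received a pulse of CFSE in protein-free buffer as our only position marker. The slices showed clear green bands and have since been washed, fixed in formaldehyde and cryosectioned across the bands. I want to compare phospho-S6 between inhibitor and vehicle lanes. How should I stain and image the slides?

You can rehydrate, stain and image everything together. Extra care is needed when live tissue has been marked with Hoechst or SYTOX Green, because those noncovalent dyes can spread to all nuclei when sections are wetted. Their positions have to be recorded dry. Your marker is CFSE, which bonds covalently to cellular proteins, and fixation holds those proteins in place. A separate dry image should be unnecessary.

1. Rehydrate in buffer, then permeabilize and block as usual.
2. Stain for phospho-S6 with a far-red secondary antibody, which keeps its signal apart from CFSE. Add DAPI if you wish, and mount.
3. Capture all channels across the whole section in one session.
4. Locate lane centers from CFSE alone, and check them against the channel spacing.
5. Place strips of equal width and depth at those centers, and calculate phospho-S6-positive area divided by tissue area.

Compare the inhibitor strips with the vehicle strips. The inhibitor may travel farther than the marker, so unlabeled tissue between bands is not a dependable control.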